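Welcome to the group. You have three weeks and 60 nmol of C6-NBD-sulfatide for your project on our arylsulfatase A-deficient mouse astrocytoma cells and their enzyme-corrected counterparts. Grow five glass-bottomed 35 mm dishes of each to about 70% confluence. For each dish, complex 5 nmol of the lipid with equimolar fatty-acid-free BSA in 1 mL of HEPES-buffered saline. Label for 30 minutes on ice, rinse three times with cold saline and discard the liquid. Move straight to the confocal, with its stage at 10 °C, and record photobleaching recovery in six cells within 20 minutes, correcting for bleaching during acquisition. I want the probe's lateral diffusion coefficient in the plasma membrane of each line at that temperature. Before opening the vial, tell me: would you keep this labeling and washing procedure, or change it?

Photobleaching recovery follows the NBD group, whatever molecule carries it and wherever it sits. The main concern is therefore that corrected cells might convert the probe to NBD-galactosylceramide or later products, so that the two lines report on different lipids. Arylsulfatase A works in acidic lysosomes, however, and the probe would have to get there. Labeling on ice and finishing within 20 minutes at 10 °C strongly suppress endocytosis and lysosomal delivery. The charged sulfate also hinders flipping across the membrane, so the signal should come from intact probe in the outer leaflet, with little contribution from vesicles.

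Residual lipid on BSA could exchange with the membrane and mimic fast recovery, but three rinses remove nearly all of that carrier. Exchange through plain cold saline should be slow beside lateral diffusion across a small bleached spot. Adding a BSA wash, as is done in uptake experiments, would strip out the very surface pool being measured.

Self-quenching could distort recovery if the membrane were heavily loaded, but 5 nmol in 1 mL is 5 µM, a conventional concentration for cold labeling with equimolar BSA. NBD fades readily during imaging, which could conceal recovery, and the planned correction addresses that. Cooling changes membrane order, and stored sulfatide might do so too, but both are part of the requested quantity, the diffusion coefficient in each line at 10 °C.

Ten dishes use 50 of the 60 nmol, leaving enough for two more. That margin is modest but reasonable for a routine procedure. The discarded liquid holds no needed information, since the coefficient comes from recovery kinetics and bleach geometry without requiring the amount of lipid incorporated.

The labeling and washing procedure suits this measurement and should be kept unchanged. Confidence in that choice is high.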